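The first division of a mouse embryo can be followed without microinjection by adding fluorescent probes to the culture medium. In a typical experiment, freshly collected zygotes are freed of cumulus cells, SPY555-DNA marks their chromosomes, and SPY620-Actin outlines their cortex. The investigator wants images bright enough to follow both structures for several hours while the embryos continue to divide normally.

Dissolve the zona pellucida before applying the probes. Its porosity suggests that it could safely stay on, but zygotes are reported to label much more intensely once it is gone. Compensating for weak staining with extra probe or illumination risks altering mitosis.

Expose small groups to acid Tyrode's under continuous observation, just until the zona vanishes, and pass them promptly and gently through several drops of KSOM. Incubate for 1.5 hours in 500 µL KSOM containing 1:1,000 SPY555-DNA and 1:2,000 SPY620-Actin, without oil, at 37°C in humidified 5% CO₂. Wash and mount in medium with both probes at 1:1,500, then overlay with oil.

Exposure must be established on identically prepared embryos, since settings suited to intact zygotes may saturate denuded ones. Unstained controls of both kinds help distinguish acid damage from imaging toxicity.

The improvement has been described only qualitatively, by one laboratory, and only in mouse zygotes. To verify it, image denuded and intact siblings at the same unsaturated settings and take the ratio of their background-subtracted intensities in each channel.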